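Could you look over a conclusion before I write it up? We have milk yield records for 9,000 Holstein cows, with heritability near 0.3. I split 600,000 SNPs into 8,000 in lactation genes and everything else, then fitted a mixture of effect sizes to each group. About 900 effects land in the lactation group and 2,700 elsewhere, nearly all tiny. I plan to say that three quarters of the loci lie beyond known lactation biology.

Simulate milk yields on your own cows' genotypes before making that claim. Tiny effects are hard to locate, and your large group offers many stand-ins in linkage disequilibrium with the lactation SNPs. A BayesRC-type model may put anywhere from a few hundred to a few thousand effects there even if the annotation misses nothing. Your 2,700 could be leakage, undiscovered loci or a mixture.

Start by drawing all causal variants from the 8,000 SNPs and adding noise to give a heritability of 0.3. Keep all 9,000 cows and both class sizes, and refit several replicates. Then repeat with, say, 25%, 50% and 75% of the causal variants outside.

Compare counts by class and effect size with your real table, averaged over independent chains. Matching the total is insufficient, since it can be right while the split is wrong.

Publish all the scenarios that match. If these include the all-inside case, drop the three-quarters claim, without concluding that lactation genes explain everything. If leakage is slight and only scenarios with outside loci match, you have support for missed signal.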